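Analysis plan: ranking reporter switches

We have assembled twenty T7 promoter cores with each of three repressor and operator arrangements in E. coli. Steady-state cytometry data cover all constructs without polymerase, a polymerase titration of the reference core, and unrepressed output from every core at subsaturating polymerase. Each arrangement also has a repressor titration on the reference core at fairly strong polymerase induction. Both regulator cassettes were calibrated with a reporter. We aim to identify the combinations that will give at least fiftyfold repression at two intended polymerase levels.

A quick ranking that assigns every core the same repressed floor would overstate fold repression for strong cores, particularly at the higher polymerase level. Tenfold more drive leaves roughly tenfold more output above background, however much repressor is supplied.

We will therefore fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx. Drive x equals T/K_A, and T and R denote calibrated polymerase and repressor levels.

1. Constructs active without polymerase will have that activity added to background β.
2. The reference polymerase titration will determine α, β, K_A and a freely fitted m. Other cores will differ only in K_A, obtained from their unrepressed output.
3. Each arrangement will receive its own K_R and n from the repression transition, and δ = (floor − β)/x from the plateau. We will accept plateaus only where repressor is still rising.
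4. Before ranking, we will measure floors for a dissimilar core and at both polymerase levels, because transfer across polymerase levels is less well established. Background-subtracted floors should fall on one line through the origin against x for each arrangement.

Prediction errors will be assessed logarithmically.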